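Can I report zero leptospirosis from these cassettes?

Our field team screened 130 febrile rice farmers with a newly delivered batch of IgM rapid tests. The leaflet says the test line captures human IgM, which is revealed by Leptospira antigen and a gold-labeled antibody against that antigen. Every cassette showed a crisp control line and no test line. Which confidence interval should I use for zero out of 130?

A blank test line arises either when the sample lacks detectable specific IgM or when the reagents that reveal it have failed. The control line usually catches gold-labeled antibody directly, so it appears even with ruined antigen. The same gap occurs in capture ELISAs whose biotinylated IgM controls bypass the antigen and detection antibody.

Hold off on the interval, since it describes only sampling error. Setting false positives aside, the fraction you observe is true prevalence multiplied by sensitivity, and your batch's sensitivity could be zero.

Ask the maker what the control line binds. Then try cassettes from the same batch and storage conditions on 8 to 10 independently characterized sera, including negatives and weak and strong Leptospira IgM positives. That screens for gross failure without measuring sensitivity.

Most importantly, retest stored specimens with a dependable weak positive and a negative serum in each session, accepting negatives only when that positive produces a test line. If it doesn't, use a reference laboratory. Without retesting, describe the results as unverified. Even working cassettes miss people sampled before IgM rises.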